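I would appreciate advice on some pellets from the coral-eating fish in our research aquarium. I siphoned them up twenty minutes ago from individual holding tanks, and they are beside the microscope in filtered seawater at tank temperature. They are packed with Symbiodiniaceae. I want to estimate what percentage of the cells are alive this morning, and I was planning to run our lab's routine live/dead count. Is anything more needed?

Go ahead with the routine count. Extra thought is needed when pellets have been stored in formalin. People then tend to abandon dyes and judge cells by shape, although Symbiodiniaceae fixed alive in 10% formalin reportedly continue to exclude trypan blue, which can be checked with fixed controls. Your pellets have only been in seawater, so dye exclusion has its ordinary meaning and there is no effect of fixation to validate.

Work promptly, before the cells deteriorate. Disperse each pellet briefly and strain it through 120 µm and 20 µm mesh, saving the liquid. If your routine uses trypan blue, combine 60 µL of suspension with 40 µL of 0.4% stock and read it after five minutes. Identify symbionts by size and internal structure, then express the unstained ones as a percentage of all symbionts counted. Include the usual healthy and heat-killed controls.

Average the repeated chamber counts to get one value for each fish. If you also want to know whether the cells can multiply, set aside some unstained suspension for culture today.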